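Half an hour after a mouse receives the antioxidant tempol, its inflamed skin carries less of a protein damage marker. By the next day the marker is back, even though the disease improves. Possibly the damaged proteins turn over quickly, and inflammation replaces them once the drug is gone.

Destroying serotonin fibres in a rat's orbitofrontal cortex gives a slower version. Serotonin plunges, yet can be normal three months later, probably because fibres regrow. Tissue taken after lengthy behavioural testing makes a successful lesion look like a failure.

In both, the evidence expires before the sample is taken.

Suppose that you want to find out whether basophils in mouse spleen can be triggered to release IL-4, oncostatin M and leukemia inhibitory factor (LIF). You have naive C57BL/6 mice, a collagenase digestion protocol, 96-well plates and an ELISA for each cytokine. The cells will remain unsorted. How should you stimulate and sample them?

This job also involves provoking a change of unknown duration, and any such change can disappear while you wait.

| Case | Trigger | Signal | Risky sampling time |
|---|---|---|---|
| Skin | Tempol | Less damage marker | Next day |
| Cortex | Lesion | Less serotonin | Three months |
| Spleen | Activating antibody | Cytokine above control | Perhaps next day |

A late harvest could therefore drop a real product from your list. In lung digests, LIF can be elevated at 3 hours but not at 24, when background is also higher. The analogy cannot supply a second fact about lung: anti-CD200R3 (Ba13, 1 µg/mL) can induce none of the three cytokines at either time, while anti-FcεRIα (MAR-1) induces them all. Neither finding is explained, and labs report mixed results, so for spleen both are suspicions.

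Pilot a million cells per well with MAR-1 at 1 µg/mL, alongside Ba13, isotype and unstimulated wells. Collect at 3 hours, with separate 24-hour wells to test persistence. Take IL-4 above isotype as activation, and deplete basophils before crediting them with the release.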